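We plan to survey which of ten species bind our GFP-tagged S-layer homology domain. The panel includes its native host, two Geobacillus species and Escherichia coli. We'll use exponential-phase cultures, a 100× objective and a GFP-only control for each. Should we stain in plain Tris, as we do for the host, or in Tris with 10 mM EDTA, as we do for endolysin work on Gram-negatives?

Most people would ask about sticky GFP, but your tag-only controls cover that. My concern is that one option partly dismantles the surface you want to survey. Treatments that open a structure also tend to carry off its loosest parts, which are then recorded as absent. Small RNAs can slip off ribosomes during extraction and gradient centrifugation in this way, while the ribosome profile looks perfect.

In your case, EDTA releases lipopolysaccharide and disrupts S-layers. The host's anchored polysaccharide should survive, like those ribosomes, so your positive control could shine while real binders go dark. You would call the domain more selective than it is.

Choose plain Tris to define the binding range, and use it for all ten species. Don't exempt E. coli because it lacks the textbook ligand. A domain of this family can label untreated E. coli and Geobacillus and lose both in EDTA. The ligands probably lie in the disrupted layers, though they haven't been identified.

Start with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, wash twice, and score only intact cells. To look for masked sites as well, add EDTA to a second portion of each culture. Any species that labels only in plain Tris still counts as a binder.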